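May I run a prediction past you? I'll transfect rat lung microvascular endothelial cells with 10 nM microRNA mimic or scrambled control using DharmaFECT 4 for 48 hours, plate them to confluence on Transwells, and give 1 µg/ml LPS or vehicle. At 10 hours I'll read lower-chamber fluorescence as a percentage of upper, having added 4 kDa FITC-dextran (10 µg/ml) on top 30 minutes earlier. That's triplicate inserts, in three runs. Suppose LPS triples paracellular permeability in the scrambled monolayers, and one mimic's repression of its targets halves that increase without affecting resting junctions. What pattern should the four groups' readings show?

Over 30 minutes, little dextran should cross a confluent monolayer, so the readings will be roughly proportional to permeability. Could transfection injury add a leak of its own? The scrambled cells get the same lipid and the same modest 10 nM dose, and both sets are replated to confluence. Toxicity peculiar to the mimic would raise its resting leak, which your premise excludes.

Halving the increase takes a rise of two baseline units down to one. Setting scrambled plus vehicle to 1, you should therefore see about 1 for mimic plus vehicle, 3 for scrambled plus LPS, and 2 for mimic plus LPS.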